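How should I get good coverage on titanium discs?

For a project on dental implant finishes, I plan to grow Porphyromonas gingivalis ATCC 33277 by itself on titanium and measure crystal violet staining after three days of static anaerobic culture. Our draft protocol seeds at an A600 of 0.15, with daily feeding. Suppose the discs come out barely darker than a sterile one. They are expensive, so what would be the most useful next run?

Attached biomass does not always rise with the number of cells seeded. When your strain grows alone on Thermanox plastic coverslips in static culture, a heavier inoculum can reduce or even prevent biofilm formation, while an A600 of 0.01 produces clear staining in three days despite daily partial feeds. Whether titanium behaves the same way isn't established, so spend your next run on a direct comparison. Simply raising the density could use up discs while taking you in the wrong direction.

1. Take a single 48-hour culture and wash it once in phosphate-buffered saline (PBS). Using one culture keeps differences between starters out of the result.
2. Prepare suspensions at final A600 values of 0.01 and 0.15 in pre-reduced brain heart infusion supplemented with hemin and menadione.
3. Seed replicate discs of the same finish with each suspension, and put another disc in medium only.
4. Keep them anaerobic for 72 hours, changing about three-quarters of the medium every day in the same way for all discs.
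5. Rinse each once, gently, with PBS. Stain them together and subtract the medium-only reading.

If the discs seeded at 0.15 hold clearly less dye, the effect applies on your titanium. If they don't, the run gives you no grounds for blaming the heavier inoculum.

You may well ask why more cells would ever give less biofilm. The cause is unknown, and this stain won't reveal it, because crystal violet reports whatever is attached, living or dead, and says nothing about growth in the liquid. Your choice doesn't depend on the explanation, though. You need biomass on the disc on day three, and that is exactly what you will be measuring.

So run both densities before ordering more titanium, and if the lighter one clearly wins, make 0.01 the first fix you try across your finishes.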